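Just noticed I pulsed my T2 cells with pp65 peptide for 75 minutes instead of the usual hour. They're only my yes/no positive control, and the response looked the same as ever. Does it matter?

No, it doesn't matter. Peptide loading of T2 cells is forgiving, and pulses of one to two hours are routine, so an extra 15 minutes won't affect a yes/no positive control. Yours responded as usual, so note the actual time in your records and use the results as they are.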